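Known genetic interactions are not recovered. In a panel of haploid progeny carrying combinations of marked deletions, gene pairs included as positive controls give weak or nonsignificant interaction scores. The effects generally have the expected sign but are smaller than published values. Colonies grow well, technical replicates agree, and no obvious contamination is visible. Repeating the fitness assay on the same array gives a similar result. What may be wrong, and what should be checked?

The likeliest problem is that some strains are not the genotypes assigned to them. Miscalled or mixed strains pull interaction scores toward zero, and repeating the assay on the same array reproduces the error. Check these in order:

- Marker calls may be wrong because of leaky selection, heavy pinning or a shifted plate map. PCR both the deletion and wild-type alleles in 20 to 30 strains from the control pairs, including the fittest supposed doubles. If any disagree, retype the panel and test the selective plates with both parents. If one marker is dsdAMX, PCR that locus in every strain, since D-serine calls can be less reliable than antibiotic calls even when parental controls and segregation ratios look right.
- Positions may contain mixtures or surviving diploids, which look like healthy colonies. Both alleles appearing in one sample suggests this. Streak for single colonies, test mating type and rearray.
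- Sick doubles may have acquired suppressors during passaging. Suspect this if genotypes are correct but independent isolates disagree, and return to the earliest frozen stocks.
- The assay may compress differences, especially if colonies are measured near saturation. Single-mutant effects would usually shrink too. Image earlier, pin fewer cells and correct for plate position.
- The scoring or conditions may differ from the published work. Match the medium, temperature and null model, usually multiplicative.

If that doesn't settle it, remake two control pairs by tetrad dissection and assay them beside the array versions. Strong interactions in only the fresh strains implicate the array, while weak ones in both point to the assay or strain background.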